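A dental researcher could reasonably expect a richer mineral bath to rebuild enamel faster. Instead, strongly supersaturated calcium phosphate can bury a growth-guiding peptide under disordered deposits, probably because crystals form without its help. Slower deposition from artificial saliva lets the same coating produce hard, aligned mineral.

A yeast engineer could equally expect the two most active Cas9 guides to expand a gene array fastest. Pairing a strong guide with a middling one can add more repeats, possibly because frequent damage at both ends defeats repair. In each case, extra drive beyond a certain point reduces the wanted product, though by different routes.

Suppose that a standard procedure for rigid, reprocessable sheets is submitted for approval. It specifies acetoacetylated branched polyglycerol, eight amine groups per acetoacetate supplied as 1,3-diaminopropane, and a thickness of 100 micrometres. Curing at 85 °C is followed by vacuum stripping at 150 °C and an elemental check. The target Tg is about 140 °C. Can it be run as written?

The eightfold feed matches the rich bath and the strongest guides, while a connected network matches ordered enamel or added repeats. Much of the amine can be incorporated without building that network, so expect the sheets to miss their target. Slowing the process, as for enamel, is not the known remedy here. The ratio has to change.

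At high feed, many diaminopropane molecules react only once. Their free ends probably add to their own enamines, locking acetoacetates into six-membered aminals that remain after stripping. Tg therefore falls where a longer diamine's would level off. Amend the procedure as follows.

1. Cut the feed to 1.0–1.2 amine groups per acetoacetate.
2. Confirm the maximum with closely spaced trials between 1 and 2.5.
3. Record infrared spectra before and after stripping. A returning 1739 cm⁻¹ band with another near 1238 cm⁻¹ suggests aminal.
4. Replace the elemental check with Tg and rubbery modulus, since nitrogen can appear stoichiometric in overfed sheets.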